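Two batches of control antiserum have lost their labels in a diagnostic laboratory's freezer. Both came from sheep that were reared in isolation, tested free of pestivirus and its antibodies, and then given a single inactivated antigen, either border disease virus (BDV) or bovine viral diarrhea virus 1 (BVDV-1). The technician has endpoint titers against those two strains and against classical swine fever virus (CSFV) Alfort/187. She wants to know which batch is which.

**1. The usual approach names the virus with a fourfold lead in neutralization titer. What is its flaw?**

It can only pick the closest virus tested. Sheep infected with a CSFV-related ovine pestivirus may react strongly with genotype 2 CSFV, yet more weakly with Alfort/187, a genotype 1 strain, than with BDV. They are then mislabeled as BDV cases. Field sera of unknown exposure therefore need genotype 2 strains, and preferably the ovine virus, in the initial panel.

**2. Could that happen with these batches?**

No. The donors started out negative, lived in isolation, and received one of two known antigens. They had no opportunity to meet a CSFV-related virus, and both possible answers are already represented. Further CSFV strains would add work without changing the decision.

**3. How should the technician assign the labels?**

She should use the titers she has. For each batch, she divides the highest by the next highest and labels it with the leading virus if the ratio is four or more. A smaller ratio leaves the batch unassigned pending a repeat titration.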